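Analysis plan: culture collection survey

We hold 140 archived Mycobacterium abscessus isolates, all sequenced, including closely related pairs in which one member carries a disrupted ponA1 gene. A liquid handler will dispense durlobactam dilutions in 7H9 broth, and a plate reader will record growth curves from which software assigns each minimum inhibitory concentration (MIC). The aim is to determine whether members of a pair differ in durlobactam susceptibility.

The primary measurement will instead be agar dilution, because a plate reader still measures growth in liquid. PonA1 loss can raise the durlobactam MIC more than sixteenfold on agar while moving it twofold at most in broth. We will spot both relatives on 7H10 agar containing twofold dilutions from 1 to 128 mg/L and read at five days. An independently repeated ratio of at least four (disrupted over intact) will indicate reduced susceptibility. Matching growth curves will not establish equal susceptibility. Evidence comes from one laboratory background, so we will compare formats in our own pairs.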